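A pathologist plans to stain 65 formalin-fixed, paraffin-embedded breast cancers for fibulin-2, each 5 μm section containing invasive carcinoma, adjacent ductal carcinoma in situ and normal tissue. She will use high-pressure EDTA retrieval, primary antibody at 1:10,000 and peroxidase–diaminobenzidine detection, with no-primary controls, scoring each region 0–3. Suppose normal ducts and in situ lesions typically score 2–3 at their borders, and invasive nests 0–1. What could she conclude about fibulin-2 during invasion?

Because the finding rests on missing stain, I would first ask whether the invasive regions could be pale for technical reasons. Fixative penetrates large tumours slowly, and a 1:10,000 dilution may leave little margin for poorly preserved antigen. No-primary controls would not reveal this. However, each section carries its own positive controls in the normal ducts and in situ lesions, which share the same processing, retrieval and antibody incubation. To produce a drop of about two grades, an artefact would have to follow invasive nests while sparing neighbouring ducts across most of 65 cases. Fixation gradients follow depth from the specimen surface, so this is unlikely, especially where stained ducts lie among unstained nests.

The other question is what the border staining represents. Fibulin-2 is an extracellular matrix protein associated with basement membranes, and invasive nests generally lack both a myoepithelial layer and an intact basement membrane. Its loss could therefore simply accompany the loss of those structures. That leaves the observation intact, but limits what it says about mechanism.

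She could reasonably conclude that fibulin-2 is retained around normal ducts and in situ lesions and is markedly reduced or absent around invasive nests, so its loss from the epithelial border is associated with invasion. This fits a role in basement membrane integrity, although the sections cannot show whether the loss precedes or permits invasion, or whether it reflects degradation or reduced production. Adjacent sections stained for collagen IV and p63 would show how closely it tracks those structures.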